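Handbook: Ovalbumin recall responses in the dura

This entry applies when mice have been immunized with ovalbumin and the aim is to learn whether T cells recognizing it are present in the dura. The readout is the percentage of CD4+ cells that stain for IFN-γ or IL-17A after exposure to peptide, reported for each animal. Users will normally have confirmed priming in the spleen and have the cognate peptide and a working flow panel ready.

The essential rule is to give peptide to the intact dura and digest afterwards. Preparing a suspension first is reported to leave substantially fewer cells viable after stimulation, and a dura has few to spare.

1. Include unprimed mice and no-peptide duras. These reveal responses unrelated to priming and background cytokine.
2. Perfuse each mouse so that circulating T cells are not counted as dural cells.
3. Peel the dura from the skullcap in ice-cold PBS, keeping it whole for the incubation.
4. Submerge it in RPMI with 10% serum, 10 mM HEPES, about 1 µg/mL peptide and brefeldin A at the supplier's working concentration. Allow 4 hours at 37°C in 5% CO₂ for cytokine to accumulate inside responding cells.
5. Now release the cells by digesting for 30 minutes at 37°C in 1 mL RPMI with 2% serum, 10 mM HEPES, 2.5 mg/mL collagenase D and 125 µg/mL DNase I.
6. Consider two untested precautions. Include brefeldin A in that digest, because secretion can resume without it. Pellet the stimulation medium and add those cells to the sample, because some may have left the tissue.
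7. Vortex, pipette firmly and strain through 70 µm mesh to remove fragments. Wash twice in cold PBS and transfer to a V-bottom plate, which helps retain small pellets.
8. Apply viability dye and surface antibodies. Then fix and permeabilize so that the cytokine antibodies can enter.

These amounts are working values, and the viability advantage has only been described qualitatively by a single laboratory. Before committing a cohort, run both orders on a few matched duras with identical reagents. Assess viability, signal above the intact no-peptide control and absolute live CD4+ counts, since disintegrated cells escape the dye. Spleen and colon remain suspension assays, and duras needing no stimulation can be digested immediately.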